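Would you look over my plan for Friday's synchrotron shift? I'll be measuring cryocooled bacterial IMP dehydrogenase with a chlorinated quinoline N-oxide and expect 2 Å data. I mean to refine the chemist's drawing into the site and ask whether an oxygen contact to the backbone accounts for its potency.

Your argument rests on an N-oxide oxygen, which in these structures can appear on a ring carbon instead. Refining the drawing would mask that.

First calculate difference density with no ligand or waters in the site, using the chlorine and ring shape to fix orientation. Oxygen adjoining nitrogen supports the drawing. Oxygen 1.2–1.4 Å from an adjacent carbon indicates migration, and its contacts cannot explain the N-oxide's potency. Unclear density leaves the drawing in place, with that uncertainty stated. Deposit whichever species the map backs, and name both the added and modeled compounds.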